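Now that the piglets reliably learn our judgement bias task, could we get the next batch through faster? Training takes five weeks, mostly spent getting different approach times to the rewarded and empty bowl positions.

Probably, and three to four weeks is a reasonable target. Checking an empty bowl costs a piglet almost nothing, so they often keep running to it after learning where the food is. I'd make that mistake cost time.

1. Habituate them to the bowl and reward in the home pen, then to the arena in groups, pairs and finally alone.
2. Give one or two rewarded-only sessions, introducing the empty position as soon as they approach promptly.
3. Run two sessions a day of about ten trials, half at each position, with no more than two alike in a row.
4. End empty trials after about 20 seconds if the piglet stays away, but add a 30 second wait if it visits, then repeat that trial once.
5. Move each piglet on when it reaches criterion, such as 80% correct at both positions for two sessions. Check your old records, as some may have been ready well before week five.

If that saves little, try a go/go task with large and small rewards, which gives clearer choices but needs revalidating and may be no quicker. Running overlapping batches is the safer way to increase throughput.

Penalising errors can make responses to ambiguous positions more cautious, so train all treatment groups identically, and skip the penalty if you need to pool with earlier batches.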